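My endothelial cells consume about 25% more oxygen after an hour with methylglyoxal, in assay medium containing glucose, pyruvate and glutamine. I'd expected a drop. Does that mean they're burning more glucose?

Not necessarily. Oxygen consumption doesn't identify the fuel, and your cells could be oxidizing the added pyruvate, glutamine or stored fat. Methylglyoxal could also increase proton leak or nonmitochondrial oxygen use, or impair glycolysis so that these normally glycolytic cells lean harder on mitochondria. An early rise can still precede a later drop.

They could even be burning less glucose. Methylglyoxal raises oxidants, which can inhibit pyruvate dehydrogenase (PDH) by oxidizing its DLAT subunit while glutamine drives respiration up. This may not hold in every cell type, so check PDH activity directly, since phospho-PDH blots can miss it.

I'd first run vehicle and treated cells through about 1.5 µM oligomycin, titrated FCCP, then 0.5 µM each of rotenone and antimycin A. If oligomycin removes the extra consumption, it supports ATP synthesis. If it survives oligomycin but disappears with rotenone and antimycin, it's leak, and if it survives everything, it's nonmitochondrial. Include cell-free methylglyoxal wells and normalize to cell number. If you recorded acidification, check that now, as a fall would fit impaired glycolysis.

If the rise is mitochondrial, see whether 2 µM UK5099, 3 µM BPTES or 4 µM etomoxir removes it, testing dependence on pyruvate, glutamine and fatty acids respectively. UK5099 can't distinguish glucose-derived pyruvate from what you supplied, so repeat without added pyruvate.

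To attribute it to glucose, trace uniformly labeled glucose into M+2 citrate and glutamate in your original medium formulation. More labeling alongside higher mitochondrial respiration would make a good case.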